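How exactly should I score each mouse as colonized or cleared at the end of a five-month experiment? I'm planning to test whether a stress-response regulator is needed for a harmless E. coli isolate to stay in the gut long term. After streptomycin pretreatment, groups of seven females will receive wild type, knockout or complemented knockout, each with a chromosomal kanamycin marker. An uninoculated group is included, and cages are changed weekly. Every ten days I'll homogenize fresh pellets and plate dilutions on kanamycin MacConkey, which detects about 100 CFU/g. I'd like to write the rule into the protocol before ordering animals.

Calling a mouse cleared from one blank plate works best when a strain is either abundant or gone, as in short experiments under continuous streptomycin. With pretreatment only, the competing flora will recover, and over five months your strain may settle near 100 CFU/g. Pellets vary, and a small population in the caecum or mucus can go undetected and then reappear. I therefore expect that some mice could test negative and later positive, making either the first negative or the final sample alone an unreliable verdict.

Resistant background flora worries me less, since the uninoculated group should reveal it, and a chromosomal marker should be stable without selection. A stress-regulator knockout might recover poorly on bile salts, however, so a declaration of clearance should include a gentler culture. Weekly cage changes reduce old contamination but do not stop cagemates from reseeding each other, so the result describes persistence within that housing, and cage belongs in the analysis.

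I would write the rule as follows. A mouse is colonized if the marked strain is recovered from any of its last three scheduled pellet samples or from its terminal sample. It is cleared, meaning no longer detectable, only if all three pellet samples and the terminal sample are negative. For the terminal sample, homogenize caecum and colon with their contents, allow a short recovery in nonselective broth, enrich with kanamycin, then plate and confirm the strain by PCR. Apply this to every group, and report mice positive only after enrichment as low-level carriers within the colonized category.

Keep sampling every mouse to the end regardless of earlier blanks, recording those as below detection. For cleared mice, date the loss to the interval after the last positive sample. Three samples is a judgement call, but I am confident it is safer than one.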